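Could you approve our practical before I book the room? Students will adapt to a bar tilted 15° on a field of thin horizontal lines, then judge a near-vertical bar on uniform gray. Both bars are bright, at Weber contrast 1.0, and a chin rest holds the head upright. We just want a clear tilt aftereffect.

Head roll is the usual concern, and your chin rest deals with that.

I also noticed that the backdrop changes at test. Such changes can weaken aftereffects, possibly because adaptation depends on context. With a line-induced illusory adaptor, a gray test field can conceal transfer, so the bar belongs among similar lines without offsets.

That problem mainly affects weak foregrounds, however. Between dark bars, the influence of a noise background is clear near 0.3 contrast but weak or absent near 1.0, so I expect your strong bars to give a clear aftereffect too, although bright bars on lines may not behave identically.

Go ahead with gray. Measure an unadapted baseline, adapt with top-ups between trials, and fit the proportion of clockwise responses against test orientation. Have the students report the shift in the 50% point as their aftereffect.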